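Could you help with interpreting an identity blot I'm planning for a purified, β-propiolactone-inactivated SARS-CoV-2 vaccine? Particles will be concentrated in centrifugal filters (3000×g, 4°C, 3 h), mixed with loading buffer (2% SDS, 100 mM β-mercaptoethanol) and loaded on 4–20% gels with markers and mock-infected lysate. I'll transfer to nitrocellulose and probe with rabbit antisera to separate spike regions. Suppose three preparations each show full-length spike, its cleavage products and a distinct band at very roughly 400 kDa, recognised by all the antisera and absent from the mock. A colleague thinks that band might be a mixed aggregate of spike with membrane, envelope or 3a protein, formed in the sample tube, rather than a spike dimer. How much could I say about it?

The telling detail is that the band is distinct and sits at about twice the mass of glycosylated spike, which runs at roughly 180–200 kDa. Coronavirus membrane protein can aggregate in SDS, especially when boiled, so your colleague's idea has a basis. However, you describe no heating step, and such clumping generally produces a smear, a ladder or material stuck in the well.

Membrane, envelope and 3a proteins are also small, at roughly 25, 10 and 30 kDa. To bring one spike chain up to 400 kDa would take about seven to twenty copies, assembling in nearly the same proportions in three preparations without obvious intermediates. Two spike chains remaining associated is a much simpler explanation, particularly for a protein that is naturally oligomeric. Recognition by all the antisera fits the presence of full-length chains, and absence from the mock supports a viral origin.

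You can therefore report a reproducible, SDS-resistant spike species of roughly 400 kDa, most likely a dimer. Keep "most likely" because sizing is poor in that part of the gel, and spike antisera would not reveal a small protein attached to a dimer. The band also does not imply that dimers exist on the particles, where spike is trimeric. Neither limit affects the purpose of your blot: full-length spike and its cleavage products establish its identity, and you can proceed as planned.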